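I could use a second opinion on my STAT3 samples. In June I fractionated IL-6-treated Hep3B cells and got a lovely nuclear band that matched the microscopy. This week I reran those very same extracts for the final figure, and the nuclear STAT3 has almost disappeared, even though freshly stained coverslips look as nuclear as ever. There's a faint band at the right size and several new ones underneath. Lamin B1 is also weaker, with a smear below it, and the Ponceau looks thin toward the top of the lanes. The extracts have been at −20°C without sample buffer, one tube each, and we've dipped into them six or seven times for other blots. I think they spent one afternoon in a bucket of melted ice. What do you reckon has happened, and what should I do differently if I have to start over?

Your extracts have almost certainly degraded. New bands beneath STAT3, a smear under lamin B1 and loss of large proteins on the Ponceau all point to proteolysis, encouraged by repeated thawing and that afternoon in melted ice. Freezing may have precipitated some protein too. With the coverslips still agreeing, I see no reason to doubt your June result.

I'd start over, as nothing will repair those tubes and they can't be trusted for quantification. First, though, look for any June sample already boiled in sample buffer, which may be fine. The original blot could also serve as the figure if you have unsaturated scans and the right controls. Do review the other blots made from these extracts, especially the later ones.

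For the new prep, keep June's IL-6 dose, timing and fractionation method. Work on ice and add protease inhibitors just before use, including 1 mM PMSF, which is short-lived in water. Include 1 mM activated orthovanadate and 10 mM sodium fluoride to preserve phosphorylation. Set aside a little for the protein assay, then immediately heat most of each fraction in Laemmli buffer at 95°C for five minutes. Freeze it in single-gel aliquots, preferably at −80°C. Anything needed in native form should be snap-frozen in single-use aliquots with 10 to 20% glycerol and kept at −80°C. Give colleagues their own tubes so the figure samples stay untouched.

Run the final gel that week, with untreated and treated fractions together, probing for STAT3, lamin B1 and tubulin. It's also worth lysing a parallel well directly in hot SDS buffer as an intact reference. If that looks clean but the fresh fractions show fragments, the damage is happening during fractionation, so shorten the prep and replace the inhibitor stocks. A single crisp band just below the main one in both samples is probably STAT3 beta and is no cause for concern.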